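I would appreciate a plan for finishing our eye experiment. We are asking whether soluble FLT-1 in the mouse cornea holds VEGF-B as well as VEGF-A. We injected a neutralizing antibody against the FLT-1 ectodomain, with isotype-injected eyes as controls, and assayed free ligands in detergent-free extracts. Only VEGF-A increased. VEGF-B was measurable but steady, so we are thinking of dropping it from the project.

Keep VEGF-B until you know whether your antibody can pull it off the receptor. Leaving turnover aside, an increase is approximately the amount bound multiplied by the share released. An antibody can release one ligand and spare another at an overlapping site, hiding even a large reservoir. The evidence comes from a single antibody on immobilized receptor, and the mechanism and relevance in tissue are unknown, so check your own reagents.

Begin with the deciding experiment. Coat a plate with recombinant FLT-1 and block it. Load VEGF-A and VEGF-B into separate wells, trying 2 ng/ml for two hours at room temperature. The complexes must form before the antibody arrives, or you will measure only prevention of binding.

Next, give the wells ligand alone, ligand with isotype, or ligand with antibody for roughly six hours. Maintain the ligand concentration and use antibody doses bracketing corneal exposure. Wash, then develop with biotinylated anti-ligand antibody and streptavidin-HRP. Provided binding gives a clear signal below saturation, subtract blanks and take 1 − (antibody signal / isotype signal) as the share released.

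Check each ELISA too, although passing says nothing about release. Its standard curve should be unaffected by your antibody, and surplus receptor should drive readings toward blank. Expect about Kd / (Kd + R) to remain free, with R being the molar concentration of receptor sites.

Now return to the corneas. Release plus an increase supports sequestration of an unknown amount. Release with a steady level suggests little bound ligand or rapid removal. Without demonstrated release, steady VEGF-B settles nothing about its storage or importance.

In that event, switch to a proven displacer, assay the complexes, or deplete FLT-1. Silencing through the soluble isoform's unique region needs no displacement check and separates soluble from membrane receptor, which your antibody cannot. Kinase-deficient animals address membrane signaling only, since ligand binding persists.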